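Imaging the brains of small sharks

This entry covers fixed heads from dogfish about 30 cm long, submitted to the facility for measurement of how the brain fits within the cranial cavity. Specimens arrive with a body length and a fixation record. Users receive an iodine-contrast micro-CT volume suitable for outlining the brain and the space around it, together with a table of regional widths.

Heads are commonly stained whole, but this turns the lenses into dense, iodine-rich objects whose beam-hardening shadows can cross the brain. Step 2 prevents this and must precede immersion.

1. Acquire an unstained baseline for alignment and initial widths. A clean image here does not excuse the next step.
2. Excise both lenses. Moisten the head, incise a short length of the corneoscleral junction, and cut through the suspensory ligament and accommodatory muscle. Deliver each lens without pulling. The eye cups remain so that the optic nerves and brain are not displaced.
3. Preserve the braincase, since skin, nostrils, mouth and neck admit the stain.
4. Stir in 300 mL of 1% iodine and 2% potassium iodide (w/v, aqueous) at room temperature. Allow ten days initially, with a new bath every two days to maintain the supply. This schedule assumes glutaraldehyde and paraformaldehyde perfusion. Bigger or armoured heads require separate timing.
5. Image the first specimen at each bath change, with air and water, at constant settings. Apply HU = 1000 × (g − g_water)/(g_water − g_air), where g is grey value. This makes sessions comparable but cannot undo local shadows.
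6. Register to the baseline and examine the orbits for streaking.
7. Take profiles across olfactory bulbs, telencephalon, cerebellum and medulla, clear of ventricles, because regions stain at different rates. Log edge slope, mean brain-minus-cavity value and within-brain interquartile range.
8. End staining once the last region shows distinct borders, high contrast and a range beyond its maximum. A central trough may indicate incomplete penetration or reflect myelination.
9. Record 100 × (initial width − final width)/initial width for each region. Shrinkage of about 15% in unbuffered stain exaggerates the apparent space around the brain.

Evidence for the lens artefact is modest and its magnitude is undetermined. Where dissection is forbidden, inspect slices between the eyes and flag nearby values as uncertain.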